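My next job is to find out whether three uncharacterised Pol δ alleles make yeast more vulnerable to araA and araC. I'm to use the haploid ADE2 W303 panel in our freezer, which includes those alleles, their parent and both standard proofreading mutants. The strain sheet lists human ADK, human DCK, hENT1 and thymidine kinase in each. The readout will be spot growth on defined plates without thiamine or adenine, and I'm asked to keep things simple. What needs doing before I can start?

First, do I need to build anything? If I were making a new panel and wanted few foreign genes, I'd integrate only adenosine kinase and deoxycytidine kinase. They sensitise W303 on this medium without a foreign transporter, so copying a labelling strain would cost me a gene for no required function. But all four genes are already in these strains. Taking two out would use up time and bring me no closer to an answer about the alleles. I'll use the panel as it stands.

That also settles my doses, because this is the background in which they are known. Loss of Pol δ proofreading gives strong sensitivity at 10 μM of either drug, while loss of Pol ε proofreading alone only starts to show near 20 μM. I'll pour 10 μM as the main condition, with 20 and 40 μM to look for weaker alleles, plus plates with matched DMSO.

The strains make their own adenine, so the medium is fine once I've supplied their remaining requirements. I'll read those off the genotypes, watching for uracil and leucine.

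I'll streak everything fresh, grow cultures, equalise their densities and spot threefold dilutions. Every plate gets the parent and both standard mutants beside the three unknowns. I'll photograph daily for five days and repeat from independent colonies.

From the same cultures I'll collect cells to blot for ADK and DCK, with a loading control. A strain making extra kinase could look like a polymerase mutant with a real defect. I'll include gemcitabine too, since it inhibits the proofreading mutants and parent equally in this background. An allele that is also unusually sensitive to gemcitabine would point to something beyond a simple proofreading defect.

I'll call an allele sensitive if it repeatedly grows worse than the parent on araA or araC, with comparable DMSO growth and kinase levels. No cloning is needed, so I'll streak the existing strains today.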